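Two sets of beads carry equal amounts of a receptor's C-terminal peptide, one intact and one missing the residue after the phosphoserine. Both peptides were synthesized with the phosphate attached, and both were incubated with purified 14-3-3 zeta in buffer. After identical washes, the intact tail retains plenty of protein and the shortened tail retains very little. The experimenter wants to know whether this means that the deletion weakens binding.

Recovery in a pull-down depends on both the phosphorylated fraction, f, and affinity. At free partner concentration P, occupancy is approximately f × P/(Kd + P). When a kinase supplies the phosphate, a deletion can lower f and make the affinity loss look larger than it is. Here synthesis supplied it and no phosphatase is present, so f is 1 for both tails. Occupancy reduces to P/(Kd + P), and lower recovery does indicate weaker binding. Report that conclusion, and titrate both peptides if a number is needed, because pull-downs are coarse.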